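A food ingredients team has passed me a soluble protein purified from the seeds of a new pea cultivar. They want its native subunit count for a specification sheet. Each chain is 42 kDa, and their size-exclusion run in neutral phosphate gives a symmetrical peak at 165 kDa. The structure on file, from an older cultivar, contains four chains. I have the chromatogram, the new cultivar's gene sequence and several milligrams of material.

Four looks tempting, but what did they really measure? Elution reflects how large a particle is in solution, after dilution on the column. An elongated trimer might read high, a compact or dissociating hexamer might read low, and species that exchange quickly can share one tidy peak.

My first job is to compare the two cultivars' sequences. A single gained or lost cysteine can reorganise a bacterial enzyme. I have little evidence on how often this matters in seed proteins, so I will run SDS-PAGE with and without reductant. A reducible 84 kDa band would mean linked pairs, possibly within larger particles, and I would then compare native masses with and without DTT.

The main job is distinguishing 126, 168 and 252 kDa independently of shape. Mass photometry should work in their phosphate near 100 nM, though the monomer is close to its lower limit. Native mass spectrometry covers roughly 0.2–40 µM, but it needs a volatile buffer and gives only relative abundances. I want agreement at similar concentrations. Multi-angle light scattering would remove the shape bias but average anything unresolved.

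I also need a dilution series, read promptly and after standing. If the proportions move, there is an equilibrium, with Kd = [monomer]²/[dimer] for simple dimerisation. If several species persist in fixed proportions, I will suspect covalent or kinetic trapping.

Should X-ray scattering become available, I will fit the entire small-angle curve with mixtures, including noncrystallographic assemblies. Its forward intensity gives just a concentration-sensitive average. AlphaFold Multimer runs at several copy numbers will only supply candidates, and even those with ipTM above 0.85 need checking for clashes and incomplete symmetry.

It may well be a simple tetramer. The sheet will list whichever species I measure, with cultivar sequence, concentration, buffer and redox state. For now it gets "apparent mass 165 kDa, subunit count provisional."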